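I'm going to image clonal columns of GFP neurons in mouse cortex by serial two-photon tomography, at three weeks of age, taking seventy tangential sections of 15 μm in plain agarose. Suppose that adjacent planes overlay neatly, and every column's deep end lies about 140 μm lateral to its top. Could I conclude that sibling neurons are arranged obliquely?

Your evidence would be a displacement gathered over many steps, with alignment checked only one step at a time. A small, persistent bias passes every such local check and still produces a large total.

Your 140 μm is just 2 μm per section. Serial two-photon planes can drift that much, mostly along one axis, probably because the blade keeps nudging the block. Upright columns would then all slope together, so that result alone wouldn't establish an oblique arrangement. Aligning on the neurons can't decide it, since that removes real slope too.

Before embedding, add fluorescent agarose beads of roughly 90 μm, enough for a few hundred in each plane. A sphere has no tilt of its own, so the movement of its centre between sections measures the drift. Solve for every plane's offset in one fit to the matched centres, and check the correction on beads you've held back. Then subtract the top-to-bottom offset from your 140 μm, and claim obliquity only if the remainder clearly exceeds its uncertainty.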